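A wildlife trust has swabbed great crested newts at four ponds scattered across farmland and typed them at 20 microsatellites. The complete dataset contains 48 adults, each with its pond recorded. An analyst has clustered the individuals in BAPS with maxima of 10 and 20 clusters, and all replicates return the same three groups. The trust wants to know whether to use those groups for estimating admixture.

Each newt carries alleles drawn from its population's frequencies. Integrating over those unknown frequencies gives each partition S an analytical score, logML(S) = log P(genotypes | S). Under a uniform prior, the odds of partition A over B are therefore exp(logML_A − logML_B).

Scoring is exact, so the computational question is whether the search reaches a good partition. BAPS starts from a division no finer than the maximum K and accepts improvements. With roughly a thousand individuals or more, a modest maximum creates large starting clusters in which small, weakly distinct populations can stay buried. That situation calls for a site-level score as a benchmark, and maxima raised into the hundreds until it is matched.

Here there are 48 animals. Dividing them among 20 starting clusters gives 48/20 = 2.4 newts per cluster, which is already much finer than an average pond's sample. The coarse start that causes the trouble is absent.

The ordinary reading therefore holds. Keep the three groups, make the routine check for close relatives, and estimate admixture.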